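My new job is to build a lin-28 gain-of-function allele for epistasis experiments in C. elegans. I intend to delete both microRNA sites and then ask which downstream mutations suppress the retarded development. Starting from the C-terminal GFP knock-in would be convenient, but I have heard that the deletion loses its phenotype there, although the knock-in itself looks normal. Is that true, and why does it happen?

Yes, the tag hides the delay, even with late larvae roughly four or five times brighter. The tagged parent has extra let-7, which LIN-28 directly represses, so its net LIN-28 activity is slightly low. Most likely GFP blunts the protein enough that a moderate surplus stays harmless, though there could instead be less protein where or when it counts.

That would leave me no defect to suppress. I will make the deletion with and without GFP, compare each with its parent, read expression from the tagged pair, and build every epistasis strain from the untagged allele.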